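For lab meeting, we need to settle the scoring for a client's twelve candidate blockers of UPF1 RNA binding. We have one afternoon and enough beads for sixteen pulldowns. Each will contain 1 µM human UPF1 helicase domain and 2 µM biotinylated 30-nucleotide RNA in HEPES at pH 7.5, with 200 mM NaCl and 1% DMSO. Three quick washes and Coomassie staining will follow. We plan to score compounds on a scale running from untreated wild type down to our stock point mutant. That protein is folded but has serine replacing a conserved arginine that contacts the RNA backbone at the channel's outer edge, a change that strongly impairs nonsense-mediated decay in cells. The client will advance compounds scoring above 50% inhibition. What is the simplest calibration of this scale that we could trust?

The bottom of this scale should represent what a complete blocker would leave on the beads, so I need to decide whether the mutant supplies that.

It is folded, which makes aggregation less worrying, and it strongly impairs decay. But decay in cells also requires ATP-driven translocation and properly timed interactions with partners. A mutant can fail there and still bind RNA. This one loses a single contact at the edge of a channel that holds RNA through many, though results differ between labs on whether such mutants keep a strong pulldown band.

Could the assay expose a modest defect anyway? The 200 mM salt and washes might, but the washes are quick and the concentrations high. For illustration, suppose the dissociation constant worsened tenfold, from 50 to 500 nM. With at least 2 − 1 = 1 µM RNA free, occupancy before washing would still be at least 1/(1 + 0.5), or 67%.

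That could wreck the scoring. If wild type gave 100 units and the mutant 70, a compound leaving 84 would score (100 − 84)/(100 − 70) = 53% and advance despite barely affecting binding.

Wild type on beads without RNA avoids that assumption. It has the same protein, solvent and nonspecific sticking, and no RNA binding is possible. An empty lane would miss the sticking.

I would therefore leave out the mutant and run twelve compounds, two wild-type vehicle controls and two wild-type no-RNA controls, giving 12 + 2 + 2 = 16 pulldowns, all with 1% DMSO. Using the control means, percent inhibition is 100 × (vehicle − compound)/(vehicle − no RNA).

I think it likely, though unproven, that the mutant retains substantial binding, and I am confident that the no-RNA floor is sounder. Since each compound gets one pulldown, I would report scores near 50% as provisional.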